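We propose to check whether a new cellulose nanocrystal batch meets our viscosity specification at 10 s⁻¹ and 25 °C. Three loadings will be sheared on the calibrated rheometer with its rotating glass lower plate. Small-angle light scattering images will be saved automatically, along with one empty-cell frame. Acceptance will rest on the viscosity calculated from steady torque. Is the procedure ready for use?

Review: The beam passes through moving glass whose background is sampled only once. In that arrangement, scattering by the apparatus can escape the control and be attributed to the sample. Rheometer fixtures can give narrow streaks perpendicular to flow, even between crossed polarizers, so a claim of alignment would require blanks at several plate rotations and masking of confirmed artifacts.

To mislead anyone, however, those streaks must enter the evidence for the decision. This batch passes or fails on torque, which stray light cannot change. Every saved image could contain a false streak and the viscosity would be the same. I recommend proceeding as written: measure the three loadings and compare their viscosity with the specification, with no additional optical controls.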